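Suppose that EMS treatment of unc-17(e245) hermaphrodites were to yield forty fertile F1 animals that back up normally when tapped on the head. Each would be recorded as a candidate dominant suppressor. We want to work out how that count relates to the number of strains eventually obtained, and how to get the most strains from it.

Movement reports on body tissue, but inheritance requires a mutant germline. Therefore, lines equal fertile candidates multiplied by the fraction transmitting. Mutations fixed after fertilization can reach the body and miss the germline, which probably explains why that fraction is below half when young adults are treated. A mutation fixed earlier, in the parent's germline, enters every F1 cell. With L1 to L3 treatment, the fraction is close to one, so nearly all forty would transmit. Accordingly, give synchronized L1 to L3 parents 0.05 M EMS for 4 hours, single the candidates, and retain those producing suppressed F2.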